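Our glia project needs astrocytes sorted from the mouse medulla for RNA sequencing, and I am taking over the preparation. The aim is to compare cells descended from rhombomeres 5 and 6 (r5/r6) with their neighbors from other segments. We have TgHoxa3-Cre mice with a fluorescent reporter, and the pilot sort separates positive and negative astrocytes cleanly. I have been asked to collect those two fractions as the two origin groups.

Any astrocytes from caudal r6 would land in my "other segments" tube, because this transgene covers only r5 and rostral r6. Tighter gates would not help. I will sort from MafB-Cre reporter mice, whose domain includes all of r6, and gate out microglia, which also express MafB. Since these limits are only lightly documented, I will first compare both drivers in matched embryos, using Egr2-Cre to locate the end of r5. Only with full coverage confirmed will I treat negative astrocytes as coming from elsewhere.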